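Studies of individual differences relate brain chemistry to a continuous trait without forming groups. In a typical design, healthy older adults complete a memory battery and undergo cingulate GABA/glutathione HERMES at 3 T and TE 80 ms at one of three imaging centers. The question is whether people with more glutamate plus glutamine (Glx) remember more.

Such correlations depend on ordering individuals correctly, so acquire same-voxel short-TE PRESS as the primary measure. Neither HERMES estimate reliably matches its ordering, however rescaled. The sum spectrum looks attractive because nothing is subtracted, yet its Glx generally has a higher coefficient of variation (SD/mean) than GABA-difference Glx and may reflect linewidth. Without PRESS, analyze difference Glx as exploratory, adjust for linewidth and scanner, and repeat with the sum. Evidence across laboratories is inconsistent, so first examine both estimates' variation and linewidth dependence at each center.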